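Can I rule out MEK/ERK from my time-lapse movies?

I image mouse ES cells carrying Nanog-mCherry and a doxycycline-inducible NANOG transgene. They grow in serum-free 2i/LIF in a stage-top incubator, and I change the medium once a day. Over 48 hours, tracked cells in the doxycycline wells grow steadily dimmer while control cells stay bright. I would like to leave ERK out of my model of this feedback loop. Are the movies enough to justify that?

They are not, because ERK may be active in most of your frames. In 2i, phospho-ERK (pERK) vanishes for about 4 hours after a medium change, but CHIR99021 brings it back from around 8 hours despite 1 µM PD0325901. This happens without doxycycline too. The movie you need uses PD alone in serum/LIF, where pERK stays low and Nanog autorepression is lost.

1. Grow cells for two or more passages in serum/LIF with vehicle, 1 µM PD, 3 µM CHIR, or both drugs. Keep your serum-free 2i as a fifth condition.

2. Feed sister dishes on the imaging schedule and lyse them 1, 4, 8, 12, 16 and 24 hours after each change, on both days. Probe for pERK and total ERK, with PD and 2i samples sharing a membrane. If signal reappears, vary one drug at a time until suppression holds.

3. Film wells with and without doxycycline in every medium. Each needs its own control, since baseline NANOG can be about twice as high in PD as in 2i. At 48 hours, take background-subtracted median cell intensities and compute 1 − (induced/uninduced) for at least three biological replicates.

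4. Verify transgene induction in each medium. Poor inducers and Nanog-low cells barely repress even without drugs.

5. Keep ERK in the model if dimming stops under lasting suppression but continues where pERK recovers. Back that up without CHIR, using 2 µM SU5402 or an Fgf4 or Fgfr2 knockout. Drop ERK only if dimming survives suppression confirmed for the entire movie.

These timings come from one cell background and other labs report mixed results, so let your own blots decide. Nobody has settled how CHIR raises pERK, and residual ERK driving repression in 2i remains an inference. You can test it by retaining CHIR, blocking the rebound with extra PD or an ERK inhibitor, and seeing whether the dimming stops.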